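Why might a trusted selection rule collect more than it should?

Worm researchers use the rab-3 promoter to silence genes only in neurons. As adults age, it can also become active in the intestine. A control lacking the transgene cannot reveal this, because the transgene itself causes the unwanted activity.

Immunologists identify dendritic cells by surface markers, excluding macrophages with CD64. In mouse colon, some macrophages lack CD64 and slip through. Excluding CD14-bearing cells removes them but sacrifices real dendritic cells too, so a further marker is needed.

Each rule reaches an unanticipated population, and the customary control misses it.

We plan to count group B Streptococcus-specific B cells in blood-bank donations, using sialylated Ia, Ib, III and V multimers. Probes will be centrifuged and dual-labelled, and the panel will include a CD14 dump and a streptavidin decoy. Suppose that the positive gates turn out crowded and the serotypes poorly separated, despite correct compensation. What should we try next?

Every safeguard here assumes that a B cell binding the intended ligand is an intended cell. When others share that ability, tightening those safeguards leaves the excess in place.

- The capsule, like the promoter, is itself the source of the unwanted signal, so a capsule-free decoy misses it.
- B cells that probably bind sialic acid through Siglecs resemble the hidden macrophages. They pass the dump and take both colours, inflating frequencies.
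- Merely discarding every multiple binder resembles excluding CD14 in the colon, since specific cells may go too.

The remedy here differs in preventing some of the binding. Add unlabelled anti-Siglec-9 at 10 µg/mL before the multimers, starting with 15–20 minutes on ice. Support for this is limited, so compare an unblocked aliquot: blocking should thin out multiple binders and preserve single-serotype populations. Then count only cells bearing their serotype's unique pair of fluorochromes and no other probe colour.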